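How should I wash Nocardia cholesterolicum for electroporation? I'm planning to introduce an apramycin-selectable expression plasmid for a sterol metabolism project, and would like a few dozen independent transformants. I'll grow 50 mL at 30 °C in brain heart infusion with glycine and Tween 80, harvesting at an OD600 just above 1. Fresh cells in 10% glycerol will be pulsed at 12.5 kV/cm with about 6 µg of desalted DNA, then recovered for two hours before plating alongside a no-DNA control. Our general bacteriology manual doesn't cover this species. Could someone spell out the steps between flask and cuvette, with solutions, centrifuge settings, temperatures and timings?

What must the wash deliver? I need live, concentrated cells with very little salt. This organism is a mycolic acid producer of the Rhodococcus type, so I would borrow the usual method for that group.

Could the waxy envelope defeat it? It could, because the Tween that keeps these cells apart disappears with the first wash. Clumped cells would probably be shielded from DNA and pulsed unevenly, so a relative's method is only useful if this species stays dispersed through it.

Reasoning takes me no further, and the deciding point is something observed experimentally. The customary ice-cold washes can make Nocardia cholesterolicum clump badly and yield only a handful of transformants, while room-temperature washes give less clumping and many more. The evidence is thin, coming from successive preparations of one strain, so neither the size of the gain nor its cause is established. With a few dozen transformants needed, I would still start at room temperature.

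Without icing the flask, harvest at 2,400 × g for 10 minutes at 15 °C. Wash three times in room-temperature deionized water and once in room-temperature 10% glycerol, at the same speed and time. About 25 mL per wash is my estimate for your culture. Check each resuspension for persistent clumps.

Resuspend in about 0.4 mL of 10% glycerol, put only this final suspension on ice, and use it immediately. Pulse 40 µL with your DNA in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω. Yields are modest, so plan several pulses.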